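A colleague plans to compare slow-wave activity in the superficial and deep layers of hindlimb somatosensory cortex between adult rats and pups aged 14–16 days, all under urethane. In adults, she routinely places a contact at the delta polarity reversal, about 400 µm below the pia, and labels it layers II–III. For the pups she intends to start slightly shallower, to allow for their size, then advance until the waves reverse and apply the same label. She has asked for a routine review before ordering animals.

The adult arm is sound, but the pup arm would compare different layers under one name. At days 14–16, delta reverses at roughly 750–900 µm, in layers IV–V. The adult depth is already 350–500 µm too shallow to find it, and an allowance for size widens the gap. If she advances until the waves do reverse, she will record the middle layers and call them superficial. A difference between layers could then be mistaken for an effect of development.

Layer thicknesses are broadly alike at the two ages. The reversal is deeper in pups because upper- and middle-layer excitatory currents contribute little to their delta waves. Whether that reflects immature pathways, as seems likely, or stronger suppression by the anaesthetic, she needs the same preliminary work.

1. Set aside two or three pups of the intended age, and use the same area and anaesthetic state as in the main experiment.
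2. Insert a dye-coated linear probe through the full cortical thickness and note the position of the pia. Use a distant reference, such as a neck wire.
3. Record slow waves and measure the depth at which the dominant delta waves change sign. Begin the search at 750–900 µm, expecting a gradual transition that can be hard to see.
4. Recover the track in sections, correct for tissue shrinkage, and identify the layer at that depth. This step is what allows the reversal to serve as a layer marker.
5. If the transition is unclear, use the histology, or filter at 20–80 Hz and isolate the main upper-layer gamma component by independent component analysis. Its depth profile is much the same in pups and adults.
6. Choose fixed contact depths from these profiles, placing the superficial contact in anatomical layers II–III, well above the pups' reversal.

I recommend keeping the adult protocol and adding the calibration pups to the order, to be recorded before the main series.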